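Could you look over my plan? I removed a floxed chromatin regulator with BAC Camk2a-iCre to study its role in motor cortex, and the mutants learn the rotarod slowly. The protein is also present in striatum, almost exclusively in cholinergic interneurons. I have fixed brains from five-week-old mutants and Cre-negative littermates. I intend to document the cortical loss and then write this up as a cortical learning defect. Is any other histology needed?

Co-stain the striatum for your protein and choline acetyltransferase (ChAT) before calling anything cortical. Your driver reaches beyond projection neurons into around 80% of striatal cholinergic interneurons. If your allele deletes well, expect 80–90% fewer protein-positive nuclei there. Those figures are thinly supported, so compare densities in your own matched littermate sections. Tally ChAT cells separately, because they can all survive while most lose the protein. If they have lost it, either region could explain the rotarod deficit, and viral Cre confined to motor cortex would test your claim.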